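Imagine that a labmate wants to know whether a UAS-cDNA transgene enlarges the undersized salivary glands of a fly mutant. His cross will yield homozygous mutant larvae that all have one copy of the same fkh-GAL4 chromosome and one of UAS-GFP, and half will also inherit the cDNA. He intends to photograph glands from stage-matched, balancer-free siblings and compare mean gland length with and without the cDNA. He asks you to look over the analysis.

His analysis is sound. A driver chromosome can alter a mutant phenotype, which distorts a rescue estimate when only one side of the comparison carries it. Here, both sets of siblings have the same driver chromosome and reporter at the same dose, so any such influence is already part of his baseline.

He should subtract the mean length without the cDNA from the mean with it and give a confidence interval. If that interval lies above zero, he can conclude that the transgene lengthens the glands in these mutants.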